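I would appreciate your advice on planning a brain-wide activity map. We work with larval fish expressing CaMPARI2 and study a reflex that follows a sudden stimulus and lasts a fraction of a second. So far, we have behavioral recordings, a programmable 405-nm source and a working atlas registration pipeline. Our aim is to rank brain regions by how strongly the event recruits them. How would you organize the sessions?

Your most important choice is when to switch on the light. Illuminating straight after the reflex assumes that convertibility peaks immediately, but it seems to develop more slowly. Waiting until 500-750 ms after the stimulus usually improves agreement between animals, and can as much as double enrichment in the strongest regions relative to a 250-ms onset.

1. Pilot onsets of 250, 500, 750 and 1,000 ms in about ten fish apiece, judging regions chosen beforehand. Not every lab finds the same benefit, so this check matters.
2. Use the best onset, provisionally 750 ms, for a pulse lasting 250 ms.
3. Repeat for around 100 stimuli at 45-s intervals, with a measured irradiance near 1.1 W/cm².
4. Treat controls identically, except that their light ends at stimulus onset. Verify that the reflex occurs equally often.
5. Compute the red/green ratio, R, in each registered region, and rank by log2(R / median control R).

Should the expected circuits barely appear, return to the timing before increasing the dose.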